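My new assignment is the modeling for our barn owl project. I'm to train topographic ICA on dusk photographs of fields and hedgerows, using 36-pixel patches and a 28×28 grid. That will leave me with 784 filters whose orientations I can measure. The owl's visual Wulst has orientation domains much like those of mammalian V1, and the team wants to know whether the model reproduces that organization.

The grid alone could make me oversell this. Standard topographic ICA forms domains there that vanish when units are placed at their receptive-field centers. This holds across patch sizes, nonlinearities and pooling widths, though it's established for just one image database. I'll expect it with ours and look.

First I'll fit a Gabor to every filter and remove fits whose normalized mean absolute error tops 12.5%. Then comes the essential figure, with each unit at its fitted center, colored cyclically by orientation modulo 180°, unsmoothed. Next to it go grids colored by orientation and by center position, where I'll look for locations that recur far apart.

To summarize spacing, I'll use 4, 5 and then 6 equal orientation classes. I'll histogram each class's centers in B equal bins, about one per center, and calculate Σ p log(pB), with p each occupied bin's share. Against 10,000 uniformly random sets of equal size in the same region, the bottom 5% means unusually even spacing. A high value settles nothing, and this statistic's ability to find domains is uncertain.

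For domains themselves, I'll compare orientation similarity among visual-space neighbors with many shuffles over fixed centers. I'll repeat that on synthetic domains with my unit density and plausible Wulst size and scatter.

Why would the map scramble? The best guess, only partly tested, is that retinotopy holds only locally, so unrelated domains pile onto one image location. Local scatter and thin sampling could be sufficient, though, and ICA's decorrelation may push similar filters apart. My shuffles can't distinguish these, and I need the same figure regardless. I also can't reject the model just for scrambling, as survival in this plot isn't established for V1 and I can't assume it for owls.

If the synthetic map doesn't clearly beat its shuffles, I'll give no verdict. If it does and ours is much weaker, I won't treat our grid as Wulst. If ours is comparable, I'll measure domain spacing and pinwheels next.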